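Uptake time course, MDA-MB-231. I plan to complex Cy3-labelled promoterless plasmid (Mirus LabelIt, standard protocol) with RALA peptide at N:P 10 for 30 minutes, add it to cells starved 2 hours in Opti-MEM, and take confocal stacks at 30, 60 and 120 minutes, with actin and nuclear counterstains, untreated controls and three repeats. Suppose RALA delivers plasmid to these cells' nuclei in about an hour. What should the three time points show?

The first consideration is whether plasmid supply limits the time course. Assuming 0.5 µg of a 5 kb plasmid on 100,000 cells, there are roughly a million copies per cell. Particles around 100 nm across diffuse roughly 0.2 mm in an hour, against a medium depth of about 2 mm. Only around a tenth of the dose should therefore reach the cells within two hours, but that is still ample. Endocytosis takes minutes, so uptake should start promptly and continue without exhausting the supply.

Condensation by RALA could also bring Cy3 molecules close enough to quench one another. However, standard labelling gives very roughly 100 to 200 dyes per plasmid, so even 80% quenching would leave the equivalent of 20 to 40. Complexes should remain visible, although brightness will not translate directly into copy number, and single released plasmids may be missed at settings chosen for bright endosomes.

Those endosomes could themselves be mistaken for nuclear plasmid, since endosomal escape and nuclear entry are much less efficient than uptake. Confocal axial resolution is roughly 0.8 µm, against a nuclear thickness of about 5 µm. The ambiguity therefore affects mainly the nuclear rim, and orthogonal views should distinguish interior spots from those lying above or below it.

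The chosen times should thus bracket the supposed arrival. At 30 minutes, Cy3 puncta should lie at the cell surface and in the peripheral cytoplasm, with essentially empty nuclei. At 60 minutes, there should be more cytoplasmic and perinuclear puncta, with the first spots inside some nuclei. At 120 minutes, more nuclei should be positive and contain more signal, although most Cy3 will probably remain cytoplasmic. Untreated cells should show only autofluorescence. The missing promoter does not affect this readout, which requires no expression.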